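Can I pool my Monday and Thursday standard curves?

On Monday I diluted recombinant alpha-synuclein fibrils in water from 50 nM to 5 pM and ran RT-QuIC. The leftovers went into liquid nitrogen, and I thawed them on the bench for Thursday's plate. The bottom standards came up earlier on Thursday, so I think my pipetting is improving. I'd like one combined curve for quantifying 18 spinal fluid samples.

Keep them apart, because Thursday's tubes may have become more potent. A single freeze in water can shorten lags, particularly at the bottom of a series, and five cycles shorten them further. Seeds in cerebrospinal fluid (CSF) don't obviously respond this way. Pooling could therefore drag your estimates down.

This behaviour isn't established for every fibril preparation, so test yours. Give complete water and CSF series zero, one or five cycles, then run them side by side with replicate wells and blanks on three separate occasions. Fit lag = a − b × log10(concentration) and compare slopes as well as intercepts. If b changes, adding a fixed number of hours won't rescue Thursday's curve.

Even Monday's curve has the wrong diluent for your samples. Make a new one by diluting a single-use aliquot of concentrate into seed-negative CSF. Depending on the laboratory, CSF may help or hinder seeding, so also put an identical spike into water and several individual donors' negative fluid. Report that spread alongside your 18 values, which will be approximate.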